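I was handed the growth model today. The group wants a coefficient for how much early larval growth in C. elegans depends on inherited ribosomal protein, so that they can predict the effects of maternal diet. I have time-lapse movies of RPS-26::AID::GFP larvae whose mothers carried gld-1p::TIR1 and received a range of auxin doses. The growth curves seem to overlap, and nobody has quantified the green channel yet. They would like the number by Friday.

A quick fit against dose would say that inherited protein hardly matters, when it may never have fallen. With gld-1p, even 1 mM auxin can leave hatchlings unchanged. I will first compare background-subtracted fluorescence per area at hatching with untreated controls. If it is flat, I need a new driver before any coefficient. I will request sun-1p, active in germline and early embryo, with 250 µM for 24 hours from L4. Expecting only about a tenth less protein, I will regress growth during hours 2.5-6 on hatching fluorescence, before recovery during L1 hides the difference.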